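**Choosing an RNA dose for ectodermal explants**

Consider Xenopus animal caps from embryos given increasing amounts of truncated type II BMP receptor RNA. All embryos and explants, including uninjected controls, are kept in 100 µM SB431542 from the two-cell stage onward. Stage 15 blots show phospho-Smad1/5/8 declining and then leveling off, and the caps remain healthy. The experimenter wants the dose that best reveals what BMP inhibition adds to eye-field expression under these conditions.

The customary choice, the lowest dose reaching the plateau, can mislead because this receptor may suppress Smad2 before fully inhibiting BMP, thereby favoring retina. Ordinarily, both phospho-Smads are measured and Smad2 sets the ceiling, sometimes leaving no selective dose. Here, however, SB431542 already blocks Activin/Nodal in every group. Take the lowest plateau dose and interpret the difference as BMP's contribution on that background. Responses vary between laboratories, so confirm it in another clutch. Beyond frog caps, test retinal induction with and without SB431542, since lasting dual blockade can repress eye-field genes in adherent human embryonic stem cells.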